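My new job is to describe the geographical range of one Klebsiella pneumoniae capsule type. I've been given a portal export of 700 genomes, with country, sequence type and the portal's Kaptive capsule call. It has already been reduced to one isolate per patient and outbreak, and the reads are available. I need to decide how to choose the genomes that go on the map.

Oversampled outbreaks would be most people's first concern, but the export has been thinned for those.

What I haven't examined is that every point would rest on a prediction made in somebody else's pipeline. A saved prediction may differ from what the same software tells me, and the differences can be concentrated in one related group. If such a group is hiding among my 700 and is common in one region, I could draw this capsule type into countries where it hasn't been sampled at all.

For Kaptive that's just a suspicion. In Salmonella serotyping a few percent of stored calls can fail to reproduce, and since the reason is unknown, I can't argue that Klebsiella is exempt.

So I won't accept the export as a substitute for my own run. I'll assemble the reads, run Kaptive on everything, and tally disagreements by alternative type, counting incomplete loci separately. For any recurring alternative, I'll build a tree of shared capsule genes, such as wzi and wzc, with references for both types. I'll also cluster core allele profiles and gene content. Sequence type won't break ties, since one sequence type can carry several capsules.

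A group comes off the map when my calls, the tree and the clusters all go against the portal. If only overall similarity sets it apart, I'll call it unresolved and draw the map both ways.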